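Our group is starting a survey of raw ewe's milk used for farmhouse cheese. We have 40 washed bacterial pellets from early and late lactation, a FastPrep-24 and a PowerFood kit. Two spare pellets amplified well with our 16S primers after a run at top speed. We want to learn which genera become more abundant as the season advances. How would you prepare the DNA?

Add an enzyme digestion ahead of your beads and column. In cow's milk, beating alone tends to give smaller Staphylococcus and Streptococcus shares and lower Shannon diversity, however well the DNA amplifies.

Resuspend each pellet in 450 µL Solution MBL with 100 U mutanolysin and a fixed lysozyme dose (25 µg/mL final is reasonable). Shake at 350 rpm for 30 minutes at 37 °C. Add 10 µL proteinase K at 12.5 mg/mL and shake for another 30 minutes at 55 °C. Heat at 70 °C for 10 minutes, beat and finish the kit's purification.

Top speed may not be best. Put a whole-cell mock of staphylococci, streptococci, Gram-negatives and Corynebacterium through this procedure, beating either for 10 seconds at 4 m/s or for six 30-second runs at 6.5 m/s with a minute on ice halfway. Adopt the setting that comes nearest the known proportions.

Findings are mixed even for cow's milk, so revalidate for ewes by comparing digested and undigested replicates of one pooled sample.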